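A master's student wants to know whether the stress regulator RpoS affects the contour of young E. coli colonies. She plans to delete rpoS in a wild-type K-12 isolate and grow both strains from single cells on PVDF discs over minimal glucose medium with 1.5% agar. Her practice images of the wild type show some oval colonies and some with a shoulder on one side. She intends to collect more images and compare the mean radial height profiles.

**1. What should she change before making the mutant, and why?**

She should delete the flagellin gene, fliC, and then compare ΔfliC ΔrpoS with the ΔfliC parent. Firm agar does not hold cells still on a membrane above it. They can move on the filter, possibly through a thin layer of liquid, producing irregular colonies like hers. More images would not restore the symmetry that radial averaging assumes. Removing flagellin gives symmetric, repeatable colonies. Deleting phase-variable adhesin genes such as flu or fimA is unnecessary and could alter the contour.

**2. How should she grow the colonies?**

She gives the parent a constitutive chromosomal fluorescent marker and derives every strain from it. She grows each in LB for five hours, dilutes about 1:5,000 into M9 with 0.5% glucose, and shakes at 37°C for 16–22 hours, back-diluting to stay below OD600 0.6. She filters an aliquot onto a sterile 5 mm disc of 0.45 µm PVDF, using a dilution that microscopy shows to give isolated single cells. The disc immediately goes, cells upward, onto 8 mL of M9 glucose with 1.5% agar in a 35 mm dish at 37°C.

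**3. How can she tell whether the comparison is trustworthy?**

The benefit has only been judged from images in one setup, so she first images wild type and ΔfliC at 24 hours. The ΔfliC outlines should be circular, their profiles should agree across directions, and independent replicates should overlap. She then compares height, diameter and local slope at matched ages, because growth turns from exponential to linear at around 24–32 hours. She measures the outer surface, since oxygen-dependent fluorescent proteins stay dark in the anoxic interior. Her conclusions will not cover effects of RpoS that act through motility or through flagella in the matrix.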